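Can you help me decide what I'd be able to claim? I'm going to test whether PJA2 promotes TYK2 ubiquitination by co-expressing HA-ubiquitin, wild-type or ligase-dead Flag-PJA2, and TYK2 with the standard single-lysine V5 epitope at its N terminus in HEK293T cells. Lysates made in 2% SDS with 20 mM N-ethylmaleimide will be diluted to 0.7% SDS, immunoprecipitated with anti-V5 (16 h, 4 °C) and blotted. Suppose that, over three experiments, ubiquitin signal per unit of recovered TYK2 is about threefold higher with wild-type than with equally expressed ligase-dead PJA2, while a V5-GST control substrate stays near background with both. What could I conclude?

Let's imagine the claim proves wrong and work backwards. Could the ubiquitin sit on the V5 lysine? V5-GST shows that the tag alone is insufficient, although it cannot exclude modification once TYK2 recruits PJA2. Still, that one lysine would have to outcompete dozens on TYK2 and supply most of the increase, or the short tag would have to create a PJA2 recognition site. Both are unlikely, and we would need a lysine-free tag mainly when mapping sites.

Could we instead be seeing a passenger, such as autoubiquitinated PJA2? That would also depend on the RING and be absent with GST. However, it would have to stay bound through 2% SDS or rebind in 0.7%, which is still strongly dissociating. With thorough denaturation, enough carryover to triple the signal is improbable. Our TYK2 recovery shows that the antibody tolerated the detergent, while SDS and N-ethylmaleimide stop ubiquitin enzymes acting after lysis.

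We can conclude that PJA2 promotes TYK2 ubiquitination in a manner dependent on its ligase activity when co-expressed in HEK293T cells. The threefold figure describes ubiquitin signal per recovered TYK2, which could mean more modified molecules or longer chains. We haven't established direct transfer, sites, linkage, degradation or regulation at endogenous levels.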